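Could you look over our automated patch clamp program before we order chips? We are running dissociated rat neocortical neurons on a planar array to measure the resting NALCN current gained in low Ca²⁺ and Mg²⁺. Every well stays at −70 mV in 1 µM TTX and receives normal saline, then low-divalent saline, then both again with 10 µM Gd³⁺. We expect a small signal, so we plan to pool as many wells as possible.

Change the voltage program before buying extra chips. In these neurons, reducing divalents may turn on an outward current that is also Gd³⁺-sensitive and offsets NALCN near rest. Pooling wells would only give you a more precise underestimate.

Disable automatic leak subtraction. After each addition, run 50 ms pulses from −100 to −50 mV in 10 mV increments, and export the mean of the final 5 ms. For each well, subtract the low-minus-normal response with Gd³⁺ from that without it to get D(V). Reversal far below 0 mV signals the opposing current.

That current seems smallest near −100 mV, so multiply D(−100) by 70/100, the ratio of driving forces, and report it beside D(−70). If D(V)/V has no plateau at the negative end, flag the well as unresolved and try deeper pulses.

The conversion assumes constant conductance. Hyperpolarization can reduce NALCN conductance in cell lines, and similar behavior here could leave your result nearly threefold low. Imperfect Gd³⁺ selectivity could push it high instead, so present it as an approximation that sets no ceiling.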